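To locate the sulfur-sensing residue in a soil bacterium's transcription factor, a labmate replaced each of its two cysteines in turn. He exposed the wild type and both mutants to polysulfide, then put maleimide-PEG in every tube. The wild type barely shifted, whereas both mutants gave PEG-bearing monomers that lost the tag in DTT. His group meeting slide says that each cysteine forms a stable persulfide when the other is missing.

The slide needs a lane showing each treated protein without PEG reagent. A cysteine deprived of its usual partner may bridge to a neighboring subunit, and the labeling reaction can sever that connection. One mutant might be fully dimerized and the other only partly, yet both could finish as similar shifted bands. His results indicate added sulfur while leaving its original arrangement open.

I would have him treat each protein at 20 µM with 0.5 mM polysulfide for 15 minutes at 30 °C and pH 8. He should then compare no label, label, and label followed by excess DTT on a non-reducing SDS gel, with no boiling. For each protein separately, crosslinking is the dimer's share of the combined dimer and monomer signal in the no-label lane. Dimer that turns into tagged monomer suggests a labile sulfur bridge, although that structure remains an inference with little direct evidence.

The unshifted wild type may hold a resistant internal bridge. Mass gains in steps of 32 Da, without alkylation by iodoacetamide, would distinguish a polysulfide bridge from a disulfide.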